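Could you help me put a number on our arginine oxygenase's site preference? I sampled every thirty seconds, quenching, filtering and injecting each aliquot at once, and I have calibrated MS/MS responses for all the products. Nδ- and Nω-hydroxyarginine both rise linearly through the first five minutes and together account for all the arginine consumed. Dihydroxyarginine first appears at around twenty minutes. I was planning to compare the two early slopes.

Your plan is sound. A monohydroxy signal can mislead when dihydroxyarginine has already formed and then reverts without enzyme, creating an isomer that looks like an intermediate. Both your isomers appear well before that product does, so it cannot be their source.

Fit concentration against time for each isomer over the first five minutes. Calculate the fraction of hydroxylation at Nδ as its slope divided by the sum of both slopes. Repeat with independent reactions to estimate uncertainty, and draw direct arrows from arginine to both isomers.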